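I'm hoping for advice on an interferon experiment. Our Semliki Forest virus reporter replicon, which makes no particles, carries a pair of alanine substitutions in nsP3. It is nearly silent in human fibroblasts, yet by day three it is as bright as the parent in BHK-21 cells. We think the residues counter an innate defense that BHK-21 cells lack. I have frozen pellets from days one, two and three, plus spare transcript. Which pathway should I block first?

Sequence the replicon RNA in your BHK-21 pellets before blocking anything. Your hypothesis assumes that the bright cells still contain the mutant. Wildtype sequence can reappear through copying errors and overtake it inside transfected cells, making a shared requirement look specific to fibroblasts.

Treat the extracts and spare transcript with DNase, run RT-PCR over the substitutions alongside controls lacking reverse transcriptase, and open the Sanger traces. Automatic base calls conceal mixtures. For every changed position, calculate wildtype peak height over total peak height, remembering that variants under roughly 10 to 20 percent may be invisible. If RNA levels are close to those of a polymerase-dead replicon, use later samples or the negative strand.

A growing wildtype share means that the mutant struggles in BHK-21 as well. Record reversion, set aside those brightness values, and start again from a newly isolated, verified clone to address contamination.

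The interferon experiment becomes worthwhile if the entire replicon stays unchanged and keeps pace with the parent early on. Even then, compare parental amplification between lines, because fibroblasts may simply push a general defect below detection.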